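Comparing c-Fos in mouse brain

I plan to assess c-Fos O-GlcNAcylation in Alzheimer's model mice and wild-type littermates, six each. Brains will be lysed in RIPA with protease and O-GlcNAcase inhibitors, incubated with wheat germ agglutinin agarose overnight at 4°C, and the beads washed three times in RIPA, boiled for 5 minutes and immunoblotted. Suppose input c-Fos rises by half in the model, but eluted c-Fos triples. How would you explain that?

The eluate reflects both how much c-Fos is present and what fraction of it the lectin captures. A threefold rise in eluate divided by a 1.5-fold rise in input means that roughly twice the fraction is captured in the model, provided equal protein was loaded and both blots are in their linear range.

Some c-Fos could stick to agarose or lectin independently of sugar. However, such background should roughly follow input, giving a 1.5-fold rise, and would dilute a real difference. To create this result, it would have to make up much of the signal and be about twice as efficient per molecule in model lysates. That is unlikely for a soluble protein in cleared, identically handled lysates after three RIPA washes.

Wheat germ agglutinin also binds sialylated and other GlcNAc-containing glycans, and could recover c-Fos through a modified partner. Since c-Fos is a nuclear and cytoplasmic protein that does not pass through the secretory pathway, O-GlcNAc is the plausible sugar on the protein itself. Indirect capture is harder to exclude, because Fos-Jun dimers may partly survive RIPA. Still, it would have to dominate recovery and double in the model, whereas c-Fos can itself be O-GlcNAcylated and the detergents disrupt many associations. This limits the strength of the claim without displacing the simpler explanation.

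The likeliest reading is that the model brains contain more c-Fos and that it is more heavily O-GlcNAcylated, with about twofold greater lectin recovery per unit of protein. This could mean more modified molecules or more sites per molecule, so it is not an absolute occupancy. O-GlcNAc might stabilize c-Fos and contribute to the higher input, but these data do not establish that. Competition with roughly 0.5 M free GlcNAc would confirm sugar dependence, and immunoprecipitating c-Fos from denatured lysate followed by an O-GlcNAc blot would confirm direct modification.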